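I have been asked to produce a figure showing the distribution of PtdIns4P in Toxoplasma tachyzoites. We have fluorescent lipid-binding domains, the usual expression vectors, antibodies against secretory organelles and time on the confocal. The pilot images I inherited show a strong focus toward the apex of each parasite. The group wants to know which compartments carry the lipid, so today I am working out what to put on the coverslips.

The usual approach is to express P4M strongly and photograph the clearest cells, but those are the cells where the probe is likeliest to have created the focus. It can gather dense granule cargo into a knot of undersized vesicles, right where I would expect the Golgi. Lipid sequestration is the probable cause, though that remains an inference. A growth assay would reassure me falsely, since affected parasites grow normally.

My essential coverslip is therefore the one with no probe, stained for GRA3 alongside everything else. I will start with GOLPH3, which binds weakly, and sort cells into bins by total fluorescence. Looking only at GRA3, I will call granules dispersed, clustered or absent, in at least 50 vacuoles per condition in each of three replicates. Only bins resembling the probe-free sample go into the figure, because even GOLPH3 can cause clusters when very abundant.

TgSORTLR staining will show me which signal is trans-Golgi. I expect a stack beside the nucleus and small apical puncta, and I will report their locations without ranking their sizes.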